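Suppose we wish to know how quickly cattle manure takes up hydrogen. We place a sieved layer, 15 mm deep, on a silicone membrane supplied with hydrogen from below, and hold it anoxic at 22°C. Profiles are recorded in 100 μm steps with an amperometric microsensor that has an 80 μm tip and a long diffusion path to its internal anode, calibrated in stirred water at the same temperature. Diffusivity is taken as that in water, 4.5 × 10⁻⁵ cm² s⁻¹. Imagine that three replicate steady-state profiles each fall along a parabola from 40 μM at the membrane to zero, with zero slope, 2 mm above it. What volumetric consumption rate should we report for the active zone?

A steady parabola ending with zero slope indicates uniform, zero-order consumption, so the rate is R = 2DC₀/L².

The sensor itself consumes hydrogen, which could make it read lower in still manure than in stirred water. However, its long internal diffusion path places most of the transport resistance inside the sensor. The likely error is roughly a few percent, and it would change the rate only in proportion. Sulfide can also produce current in such sensors, but the zero reading beyond 2 mm argues against appreciable interference.

The silicone passes carbon dioxide as well as hydrogen, so it could raise the local pH and remove a substrate. Manure is strongly bicarbonate-buffered, however, and severe inhibition near the membrane would flatten the curvature there, which is not seen.

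Solids remaining after sieving hinder diffusion, so the water value probably overstates the rate, roughly by tens of percent in a wet slurry. That is an assumption to state alongside the result.

With C₀ = 40 nmol cm⁻³ and L = 0.2 cm, R = 2 × 4.5 × 10⁻⁵ × 40 / 0.04. The rate to report is 0.09 nmol cm⁻³ s⁻¹, or about 0.32 mmol L⁻¹ h⁻¹, for the 2 mm active zone at 22°C under supplied hydrogen.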